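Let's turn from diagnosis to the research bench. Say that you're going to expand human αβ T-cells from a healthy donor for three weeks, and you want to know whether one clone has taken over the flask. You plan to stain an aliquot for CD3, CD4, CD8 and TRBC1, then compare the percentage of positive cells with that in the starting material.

Ordinarily you would draw one line on the TRBC1 histogram, but that forces any dim cells onto one side. In clinical specimens, even benign T-cells can look spuriously dim with this stain alone, so take precautions with your culture. Add anti-TRBC2 to the same tube, with normal blood as a control. Gate CD4 and CD8 T-cells without looking at either isoform, then divide TRBC2-positive by TRBC1-positive events. If you lack that antibody, leave an ambiguous dim subset indeterminate pending Vβ analysis. With it, call restriction below 0.18 or above 5.7.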